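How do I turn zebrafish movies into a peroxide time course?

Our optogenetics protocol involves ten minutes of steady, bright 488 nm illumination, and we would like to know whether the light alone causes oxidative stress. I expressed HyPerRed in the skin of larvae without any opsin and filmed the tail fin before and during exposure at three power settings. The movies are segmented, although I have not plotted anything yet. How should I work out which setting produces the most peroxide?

Each value in your movies comes from two competing processes. Peroxide oxidizes HyPerRed and raises its brightness by up to about twofold. Meanwhile, the blue beam bleaches it for as long as the exposure lasts.

The two may roughly cancel at first, giving a shoulder of about two minutes, after which the trace slides downward. Your highest power will probably give the lowest curve even if it produces the most peroxide. Ranking raw brightness could thus reverse the answer.

1. Record larvae expressing the peroxide-insensitive C199S variant in the same tissue, at every power, with the same settings and timing. This is the essential step. A bleaching curve fitted to your existing movies would absorb the response you want.

2. For both probes, take each cell's median fluorescence and calculate f(t) = F(t)/F(before illumination).

3. Average the control values for each power and frame, and calculate R(t) = f_sensor(t)/mean[f_control(t)] for each sensor cell.

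4. Display mean R with its uncertainty next to the two uncorrected curves. Peroxide makes the sensor decline less than C199S, which pushes R above 1. Rank your settings by R.

5. Compare the probes statistically using f values from before the bleaching correction. Mann–Whitney is suitable for skewed values. Because cells in one larva are not independent, summarize them by animal first.

6. Apply external peroxide with as little illumination as possible, and confirm that HyPerRed responds while C199S does not. If you can remove a suspected peroxide source, that should weaken the corrected light response and leave the response to added peroxide intact.

The expected shape has only limited support, from yeast, so establish the shoulder length and fading rate in your fish. At a sufficiently dim setting, raw fluorescence may rise. Finally, R assumes that the two proteins bleach alike, and it cannot be read as a concentration.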